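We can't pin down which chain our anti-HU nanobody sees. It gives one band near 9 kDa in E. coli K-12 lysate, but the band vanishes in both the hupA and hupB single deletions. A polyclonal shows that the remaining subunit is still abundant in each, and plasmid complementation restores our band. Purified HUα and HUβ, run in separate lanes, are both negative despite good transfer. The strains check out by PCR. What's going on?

Your nanobody most likely recognises the HUαβ heterodimer, binding either across the interface or to a shape that one chain adopts only with the other. That explains why each deletion abolishes the band and neither purified subunit works.

The 9 kDa position doesn't rule this out. SDS separates the chains, but they are nearly the same size, so they land together on the membrane and may refold and pair as the SDS washes away. Whether HU does this needs checking.

Boil purified HUα and HUβ separately in sample buffer, then load them in one lane, about 200 ng each, beside each alone at 200 and 400 ng and wild-type lysate. Keep your usual gel and transfer conditions so the chains still overlap. Also mix the two boiled deletion lysates in one lane. A band restored by mixing shows that both chains are needed and that they needn't have met in the cell. For an overlay, blot each chain alone, incubate strips with the other chain or buffer, wash and probe. Only strips given the partner should react. Confirm by ELISA, pull-down or BLI, comparing each homodimer with an equimolar mixture preincubated to allow subunit exchange.

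If the mixtures stay negative, try native HU purified from wild-type cells, and immunoprecipitate with the nanobody for mass spectrometry to look for a modification or another HU-dependent protein.

If mixing works, you have a useful heterodimer probe for native assays. On a blot, band intensity will depend on overlap and refolding too and won't tell you how much heterodimer was in the cell, so use the polyclonal for measuring HU levels.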